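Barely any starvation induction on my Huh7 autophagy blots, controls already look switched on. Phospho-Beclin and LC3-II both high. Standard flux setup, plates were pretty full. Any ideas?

Your controls are most likely already partly starved. Full Huh7 plates use up glucose and glutamine quickly, and crowding itself dampens mTORC1, leaving little room for induction. Reseed to reach 50 to 70% confluence at harvest, feed the day before, and give fresh, warm complete medium again 2 hours before starting.

Also check which controls look high. Besides accumulating LC3-II, bafilomycin can raise Beclin Ser90 phosphorylation in fed cells, probably through oxidative stress. If that's your site and the drug-free fed lane is low, the drug may explain both bands.

The quickest test is to compare full and half-full plates, each fed or starved in EBSS for 2 hours, with and without 100 nM bafilomycin. Blot for phospho-S6K (Thr389) alongside LC3 and phospho/total Beclin. It should be strong in fed cells and nearly gone after starvation. You can also probe your existing lysates now, since weak phospho-S6K in the drug-free controls would support partial starvation.

If lower density doesn't fix it, I'd check these in order:

- Handling may be stressing the controls. Cold washes or time on the bench can activate stress kinases upstream of Beclin. Use warm solutions, wash controls with complete medium, and lyse promptly on ice with phosphatase inhibitors.
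- Starvation may be incomplete. If phospho-S6K persists, rinse twice with EBSS to remove residual serum and amino acids. Use EBSS in a CO2 incubator, as low-bicarbonate HBSS turns acidic there.
- The blot may be saturated. Huh7 cells often have substantial basal LC3-II, so load 5, 10 and 20 µg and check that the signal scales.
- Clearance may be slow. If bafilomycin barely raises LC3-II in fed cells on an unsaturated blot, try a fresh aliquot. If that changes nothing, test for mycoplasma and thaw an earlier passage.

Judge LC3-II induction by comparing starved plus bafilomycin with fed plus bafilomycin. Without the inhibitor, LC3-II can stay flat or even fall during starvation because it is being degraded faster. For phospho/total Beclin, compare the drug-free lanes, since a baseline raised by bafilomycin can hide the response.

Include a well with 250 nM Torin 1 for 2 hours, plus a bafilomycin partner. If Torin increases flux and EBSS doesn't, try 1, 2 and 4 hours of starvation, or use Torin as your positive control.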